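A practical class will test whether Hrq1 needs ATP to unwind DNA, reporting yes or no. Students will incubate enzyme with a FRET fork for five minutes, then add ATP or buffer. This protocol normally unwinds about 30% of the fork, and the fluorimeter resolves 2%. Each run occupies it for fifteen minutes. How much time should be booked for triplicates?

Model answer. The enzyme is held with one substrate before receiving the other, and such a history can alter an enzyme's yield. Indeed, Hrq1 can unwind about twice as much when held with ATP and started with DNA, although the cause is unknown. That misleads anyone who treats the height of the plateau as the enzyme's limit.

These students, however, report only whether unwinding needs ATP. Their expected signal is already fifteen times what the instrument resolves, and doubling it would give the same answer. Keep the customary order, starting with ATP or buffer, and book ninety minutes for the six runs.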